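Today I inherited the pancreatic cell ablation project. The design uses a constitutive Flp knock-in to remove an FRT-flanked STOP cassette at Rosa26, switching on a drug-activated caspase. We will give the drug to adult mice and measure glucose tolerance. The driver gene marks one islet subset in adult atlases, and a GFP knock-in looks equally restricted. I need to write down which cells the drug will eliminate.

The drug controls when cells die, but Flp decides which cells are susceptible, and it can do that at any point in development. Like Cre, it makes a heritable excision. Our GFP reports only recent transcription, so its tidy adult pattern cannot exclude an embryonic pulse.

I am thinking of Tnfrsf17 (BCMA). Adults express it only in antibody-secreting cells, but 4- to 8-cell embryos transcribe it briefly, and constitutive BCMA-Cre marks the whole mouse. The equivalent here could make every organ drug-sensitive.

First I will plot our gene separately in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. An empty blastocyst column will not clear it. If transcripts appear early, I will plan for widespread or mosaic recombination and consider a recombinase induced in adults, with uninduced controls.

No transcript threshold is known to predict excision, so I also need a Flp reporter cross. I will compare pancreas, blood and liver from the first litter with Flp-negative reporter littermates before anyone gives the drug.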